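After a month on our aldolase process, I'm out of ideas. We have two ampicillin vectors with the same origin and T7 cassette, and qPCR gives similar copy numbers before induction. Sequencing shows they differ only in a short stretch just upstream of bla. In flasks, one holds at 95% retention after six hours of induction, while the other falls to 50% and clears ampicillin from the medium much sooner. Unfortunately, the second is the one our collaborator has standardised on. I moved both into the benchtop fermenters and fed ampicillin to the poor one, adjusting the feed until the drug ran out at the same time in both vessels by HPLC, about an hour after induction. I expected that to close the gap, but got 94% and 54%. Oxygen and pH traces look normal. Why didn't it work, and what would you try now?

Most likely, that stretch raises bla expression, and making and exporting the extra beta-lactamase burdens induced cells. Faster ampicillin clearance would then be a symptom. Your feed matched selection but left that cost, with five hours for plasmid-free cells to take over.

1. Grow washed cells of both with and without ampicillin, each with and without IPTG, measuring growth, retention and nitrocefin activity per resistant cell. A similar retention gap without ampicillin rules out longer selection and points to burden, though it doesn't prove it. Constantly higher activity suggests a stronger promoter or RBS, while a jump after induction suggests T7 readthrough, which needs a better terminator.
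2. Inactivate bla in both, keeping the upstream stretches and adding kanamycin resistance, then compare without antibiotic. If the gap persists, check multimers and post-induction copy number.
3. Offer your collaborator their vector with the good stretch swapped in. Recheck retention before extending induction, since loss may only be delayed.

If their vector can't change, induce later, cooler and for less time.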